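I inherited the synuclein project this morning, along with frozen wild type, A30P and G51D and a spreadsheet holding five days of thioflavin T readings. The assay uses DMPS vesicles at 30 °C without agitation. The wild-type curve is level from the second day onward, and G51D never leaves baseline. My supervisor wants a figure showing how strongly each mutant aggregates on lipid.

Can I call G51D inactive? Five days is only 120 h. This mutant can wait around 200 h before moving and then exceed wild type some 50-fold, so the spreadsheet would look the same whether it was inert or merely slow.

What I chiefly need is time. I will reserve 25 days and record all three for no less than 400 h, with nonbinding wells, foil and 0.01% sodium azide. I also need room on the detector, so the wild-type plateau goes under 1% of maximum.

I cannot assume that wild type is finished either, because its fibrils can widen at constant fluorescence. That means circular dichroism on day zero, then spare wells for both spectra and micrographs at 200, 400 and 600 h.

My figure will show individual traces on a log scale, with each rise's midpoint and height. Late rises must recur in another preparation and show β-sheet and fibrils. I won't equate brightness with amount. These durations come from just one lab, so anything still flat at baseline gets labeled "not detected by 600 h."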